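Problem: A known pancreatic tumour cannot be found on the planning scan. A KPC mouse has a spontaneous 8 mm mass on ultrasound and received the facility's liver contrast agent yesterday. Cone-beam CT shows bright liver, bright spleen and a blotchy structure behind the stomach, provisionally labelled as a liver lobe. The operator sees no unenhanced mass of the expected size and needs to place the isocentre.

The telling detail is the blotchy "lobe" appearing a day after injection. If the agent was Fenestra LC, this may well be the tumour. Spontaneous KPC tumours collect it slowly despite their poor blood supply, reaching liver brightness in places by 24 hours. Searching only for a dark mass will therefore mislead you.

Confirm the product and injection time. Follow the structure through all three planes to see whether it is distinct from liver and spleen, and compare its size and position with the ultrasound. Expect its interior to vary from kidney level to about liver level. If the anatomy agrees, contour all of it, including the faint areas, and centre the beam on that volume.

Extra projections will not correct a mislabelled structure. Check residual enhancement before reinjecting, because a single dose can still be visible six days later, chiefly at the rim.

This appearance rests on limited observations, and no Hounsfield value defines it. If doubt remains, repeat the ultrasound before treating. At necropsy, confirm uptake by scanning the removed mass beside liver, spleen and kidney.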